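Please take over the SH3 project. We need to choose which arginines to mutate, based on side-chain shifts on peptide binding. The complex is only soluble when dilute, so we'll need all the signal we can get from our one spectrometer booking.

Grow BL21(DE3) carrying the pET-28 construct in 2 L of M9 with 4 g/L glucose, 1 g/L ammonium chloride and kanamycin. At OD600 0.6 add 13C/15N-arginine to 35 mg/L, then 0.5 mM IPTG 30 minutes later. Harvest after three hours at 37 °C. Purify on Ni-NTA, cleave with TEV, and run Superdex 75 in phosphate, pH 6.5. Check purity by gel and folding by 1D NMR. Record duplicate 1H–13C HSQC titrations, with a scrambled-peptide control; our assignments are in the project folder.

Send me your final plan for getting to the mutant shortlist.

With a dilute complex and one booking, the fraction of arginine carrying label matters as much as protein yield, and neither the gel nor the 1D spectrum will measure it reliably.

Scrambling is one possible loss, but I would not redesign around it. Conversion to proline is mainly a problem in eukaryotic cultures, and the main E. coli arginine degradation pathway should stay fairly quiet with ammonium and glucose available. Overlapping side-chain signals are another concern, but an SH3 domain has few arginines and you already have assignments. The scrambled peptide helps identify nonspecific shifts.

The supply of label is less comfortable. A small supplement works for amino acids that are scarce in protein, and an auxotroph cannot dilute it. BL21(DE3) makes its own arginine, and B strains repress that pathway poorly in response to added arginine, leaving you more dependent on feedback inhibition while the supplement lasts. As a rough estimate, growth from OD600 0.6 to between 2 and 2.5 adds 0.5 to 0.8 g/L of dry cells, requiring 25 to 40 mg/L of arginine before any goes into polyamines. Your 35 mg/L therefore leaves little margin. Once it runs low, cells will keep making pure, folded SH3 with unlabelled arginine, which uses up your limited solubility while contributing almost no signal.

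I think diluted labelling is a real risk, though I am unsure of its size, so my final plan has two changes. I would raise labelled arginine to roughly 200 mg/L, added at the same point, and measure incorporation by intact mass before the booking, aiming for about 90% or better and remaking the sample if it falls well short. Expression, purification and titrations would otherwise run as written. I would then shortlist arginines whose resolved side-chain peaks shift reproducibly and dose-dependently with the real peptide but not the scrambled one, treating them as candidate contacts for the mutants to test, since shifts can also arise indirectly.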